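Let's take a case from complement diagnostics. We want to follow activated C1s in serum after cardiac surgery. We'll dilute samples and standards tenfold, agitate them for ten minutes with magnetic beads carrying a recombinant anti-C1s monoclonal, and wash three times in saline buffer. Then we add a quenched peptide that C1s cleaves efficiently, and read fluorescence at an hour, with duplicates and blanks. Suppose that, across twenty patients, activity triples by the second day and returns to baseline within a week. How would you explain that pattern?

We first ask whether the fluorescence belongs to C1s, since C1r, MASP1 and MASP2 are related proteases that may also be activated after surgery. To contribute, they must both survive the washes and cleave the peptide. The MASPs share their domain layout with C1s, but their sequences differ enough that a monoclonal is unlikely to capture them, and three washes remove unbound enzyme. Some C1r could accompany C1s as its partner in C1, but it has very narrow specificity and cleaves small peptides poorly. With selection at both capture and cleavage, these relatives are not a plausible source of a threefold rise.

We then consider the timing. Surgical injury drives an acute-phase response in which C-reactive protein peaks around the second or third day. Bound to damaged cells, it recruits C1q, as can natural antibodies, triggering C1r and then C1s. As injured tissue is cleared, the stimulus fades and C1 inhibitor inactivates the enzyme. We therefore read the pattern as transient activation of the classical complement pathway after surgery, resolving within a week.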